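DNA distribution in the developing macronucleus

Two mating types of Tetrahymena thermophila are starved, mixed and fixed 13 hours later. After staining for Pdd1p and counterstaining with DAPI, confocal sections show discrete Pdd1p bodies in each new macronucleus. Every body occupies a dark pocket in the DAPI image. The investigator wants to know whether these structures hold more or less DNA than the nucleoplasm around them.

The dark pockets probably contain concentrated DNA. Although these bodies stain weakly with DAPI, they stain intensely with an anti-DNA antibody. Use that antibody as the main label, outline bodies from Pdd1p, and divide body intensity by nucleoplasm intensity after subtracting background from both. Expect a ratio above 1 for the antibody and below 1 for DAPI. Because the evidence is qualitative, confirm that DNase abolishes the signal and locate germline-limited DNA by fluorescence in situ hybridization. Why DAPI fails is unknown, so any replacement dye must be validated against the antibody.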